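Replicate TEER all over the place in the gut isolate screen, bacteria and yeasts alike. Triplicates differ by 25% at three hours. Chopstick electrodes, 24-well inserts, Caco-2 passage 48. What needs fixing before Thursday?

Fix electrode positioning first, since small chopstick movements matter in 24-well inserts. Hold them vertical at a fixed depth, with identical medium volumes. Next, control cooling by reading one plate at a time on a 37°C warmer.

Today, reposition and read one untreated insert five times. Scatter above about 5% implicates technique or the electrode, so clean and condition it, then borrow another if necessary. A steady climb suggests cooling.

If those readings agree, check your baselines. Exclude inserts more than 15% from the median and normalise each to its own time zero after blank subtraction. Passage 48 alone is no reason to restart.

If only inoculated wells scatter, remix before every dose, because yeasts settle quickly, and check for bubbles and acidification. Between isolates, disinfect with 70% ethanol and rinse in warm medium.

Even with tight replicates, live yeasts can raise TEER nonspecifically for about six hours and hide junction damage. Score those isolates by Lucifer Yellow flux over at least seven hours instead.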